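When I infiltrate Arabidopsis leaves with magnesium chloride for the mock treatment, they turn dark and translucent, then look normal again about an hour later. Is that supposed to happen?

Yes, that is exactly what should happen. The liquid fills the air spaces inside the leaf, so it scatters less light and looks dark and translucent. As the water evaporates through the stomata or is taken up by cells, the air returns and so does the normal colour. An hour is typical, and the usual 10 mM magnesium chloride is harmless to the leaf.

You can use the effect to keep your treatments consistent:

1. Watch the dark patch to see how far the liquid has spread, and fill the same area in mock and treated leaves.
2. Mark the petioles with a soft permanent marker as you go, since infiltrated leaves are hard to recognise later. If you only fill part of a leaf, outline the patch before it fades.
3. Blot off any drops and leave the plants uncovered until the leaves clear, because lingering water in the leaf favours bacterial growth.
4. Sample mock and treated leaves at the same time after infiltration, as the procedure itself briefly induces touch and wound genes.

Mock leaves should look healthy the next day, with at most a faint ring where the syringe sat. If that ring tears or browns, press more gently, and try infiltrating in the morning on plants watered the day before, when open stomata let the liquid in easily.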